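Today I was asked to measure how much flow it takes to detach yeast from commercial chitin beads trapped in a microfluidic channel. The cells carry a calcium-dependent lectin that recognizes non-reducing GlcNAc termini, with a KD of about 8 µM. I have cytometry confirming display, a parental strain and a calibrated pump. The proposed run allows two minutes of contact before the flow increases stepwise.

Before I can measure detachment, something has to attach. One bond this weak will not hold a cell for long, so I need several termini within a tiny contact patch. Stock beads have only one per chain, and many may be hidden. I could lose every cell at the lowest setting and mistake sparse ligand for a useless lectin.

My first task is therefore a limited chitinase digest, done off the chip, to open new termini. I have no validated recipe. I will try an endo- and exochitinase blend at 0.1–1 mg/mL, pH 6 and 25 °C, pulling beads at 15, 60 and 240 minutes. Extensive rinsing should clear sugars that would occupy the pocket. I want the least digestion that distinguishes the strains while leaving beads sound enough to trap.

I will then run each strain against both stock and digested beads in medium with 10 mM CaCl₂, plotting the fraction remaining against flow. Those four curves will tell me whether the approach transfers to a channel, which is unproven. Any detachment threshold I report must specify the bead treatment.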